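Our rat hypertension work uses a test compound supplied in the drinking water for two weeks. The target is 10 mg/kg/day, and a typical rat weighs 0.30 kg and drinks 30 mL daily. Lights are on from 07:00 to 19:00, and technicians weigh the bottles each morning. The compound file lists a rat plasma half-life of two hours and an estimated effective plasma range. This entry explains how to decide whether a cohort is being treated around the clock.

1. Calculate concentration as dose × body weight ÷ daily intake. Here, 10 × 0.30 ÷ 30 gives 0.1 mg/mL. Morning bottle weights can confirm the daily total, but they cannot show when it was drunk.

2. Compare the half-life with the hours of low drinking. This is the deciding step, because rats drink mostly in darkness. Without new intake, the fraction remaining is 0.5^(hours ÷ half-life). Our compound falls to about an eighth after six hours and under 2% after twelve. Occasional daytime sips soften the fall, but expect an afternoon gap.

3. Do not strengthen the solution to compensate. Doubling the dose buys only one extra half-life while doubling the night peak. Sweetener, fresh bottles and an earlier start cannot bridge the day either. Meloxicam in mice shows the danger. With a half-life near 2.3 hours, it drops below its estimated therapeutic range by day, yet five days at 20 mg/kg/day can injure the gut and cause serious illness, especially in females.

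4. Agree on a longer-lasting compound or a continuous route with the veterinarian, because either addresses the cause of the gap. If a pump is implanted, plan pain relief for that surgery separately.

5. Validate any untested regimen in both sexes. Collect plasma at the ends of the dark and light phases, early and late in treatment, because morning samples alone miss the trough. Examine tissues at risk, since animals that look well can have lesions.

6. Run the study's readouts in treated healthy rats, because drug effects on activity or weight could be mistaken for disease.

The calculation predicts plasma levels only, and effects in tissue may last longer. Record blood pressure late in the light phase to learn whether the effect also lapses.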